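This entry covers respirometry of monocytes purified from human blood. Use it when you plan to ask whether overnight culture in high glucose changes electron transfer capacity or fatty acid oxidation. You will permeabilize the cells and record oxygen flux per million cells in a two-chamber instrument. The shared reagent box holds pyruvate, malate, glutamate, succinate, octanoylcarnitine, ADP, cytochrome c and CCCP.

1. Plan the run so that octanoylcarnitine never follows CCCP. In human platelets and mixed blood mononuclear cells, that order can reduce flux, so a rate read after every substrate may understate capacity. We extend the precaution to purified monocytes because they come from the mononuclear fraction and the omission costs little.

2. Split each permeabilized sample between chambers A and B, so that both measurements describe the same culture.

3. Give A 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c. Titrate CCCP to peak flux, which removes the limit set by ATP synthesis.

4. Add 10 mM glutamate and 10 mM succinate to A to broaden the electron supply. Log the plateau with its substrate list, since capacity depends on the mixture.

5. Give B 1 mM ADP and 0.1 mM malate. Note the flux, which is the background without added fatty acid.

6. Add 0.5 mM octanoylcarnitine and then 10 µM cytochrome c to B, leaving it coupled. Subtract the background from the resulting flux and enter the difference as fatty acid oxidation.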